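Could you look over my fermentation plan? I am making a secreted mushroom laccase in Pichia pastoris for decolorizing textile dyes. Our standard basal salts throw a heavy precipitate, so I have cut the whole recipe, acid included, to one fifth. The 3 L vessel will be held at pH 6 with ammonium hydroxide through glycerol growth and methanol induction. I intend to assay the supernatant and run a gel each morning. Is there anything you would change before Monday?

The usual practice is to let the base pump supply nitrogen, but that pump responds only to acidity. Your starting ammonium comes from neutralizing phosphoric acid, so you have removed four fifths of the reserve. In such medium, proteolysis can erupt and destroy all your enzyme between morning samples.

On Monday, dissolve about 5 g/L ammonium chloride in the medium, bring it to pH 6 with ammonia, and then inoculate. This advice rests on limited experience with other proteins, so check ammonium and reducing gels every few hours during your first run.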